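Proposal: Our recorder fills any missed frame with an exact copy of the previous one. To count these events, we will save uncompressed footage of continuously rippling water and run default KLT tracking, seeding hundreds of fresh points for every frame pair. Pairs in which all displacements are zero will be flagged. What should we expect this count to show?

Review: Matching small patches among similar, changing shapes invites error, probably because one shape gets mistaken for the next. On water this can give large false jumps, so velocity measurements call for a window of about 129 pixels, one pyramid level and a relaxed, 8-pixel forward-backward threshold.

You are asking only whether anything changed, however. In an exact copy, every patch already matches perfectly where it sits, and the displacement is zero. Between different frames, some points may well jump falsely, but a wrong displacement still registers as movement. Expect the flagged pairs to correspond to the copied frames, and keep the default settings as proposed.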